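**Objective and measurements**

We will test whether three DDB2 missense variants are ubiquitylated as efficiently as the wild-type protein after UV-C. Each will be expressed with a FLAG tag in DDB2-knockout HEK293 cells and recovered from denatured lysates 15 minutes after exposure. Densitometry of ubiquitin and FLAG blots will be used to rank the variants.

Most investigators would first add MG132 or NMS-873 to preserve conjugates. However, an hour's pretreatment strongly suppresses UV-induced DDB2 ubiquitylation and could make every construct look defective. Our primary analysis will therefore use inhibitor-free cells. As laboratories report differing results, we will also test wild type with vehicle and inhibitor, each with and without UV. Ubiquitin-to-FLAG ratios will be normalized to unexposed vehicle. If induction is undiminished, pretreatment will be allowed in follow-up blots. If induction falls, it will be excluded from all ubiquitylation measurements.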